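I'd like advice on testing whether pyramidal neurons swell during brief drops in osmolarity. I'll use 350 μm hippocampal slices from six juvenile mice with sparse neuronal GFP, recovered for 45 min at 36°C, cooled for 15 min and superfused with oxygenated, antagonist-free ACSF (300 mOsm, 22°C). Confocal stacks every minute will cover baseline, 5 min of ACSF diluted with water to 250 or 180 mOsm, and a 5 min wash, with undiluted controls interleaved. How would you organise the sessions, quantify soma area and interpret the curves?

My readout is really the position of a fluorescent edge, so I first ask what could move it without any change in cell size. Swelling tissue shifts cells through focus, which undiluted controls won't reproduce. A few micrometres could matter in one plane, but scarcely at all in registered stacks spanning the whole soma with generous margins.

Brightness also moves a thresholded edge. Water entry dilutes GFP, while reduced tissue scattering can brighten it. I'd expect little bias with unsaturated images and a threshold scaled to each soma's intensity.

Could excitation contribute, given that water also dilutes magnesium and calcium? Possibly, but over five minutes at 22°C, I'd expect the 17% or 40% osmotic drop to dominate. Antagonists would be a follow-up about mechanism.

So I'd go ahead, running all three conditions on separate slices from each mouse in rotating order. I'd measure the perfusion delay, choose somata at similar depths below the damaged surface, and collect five baseline stacks. Then I'd register the stacks, make maximum projections, outline each soma and plot percentage change from baseline, comparing the five-minute values with cells nested within slices and mice.

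If neurons resisted swelling, their curves would follow the controls even as the tissue moved. I expect instead a rise within a couple of minutes, reaching very roughly 3–6% at 250 mOsm and 8–15% at 180, below the ideal osmometer limits of about 13% and 41%. A graded rise that reverses during washout, even incompletely, would indicate osmotic swelling.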